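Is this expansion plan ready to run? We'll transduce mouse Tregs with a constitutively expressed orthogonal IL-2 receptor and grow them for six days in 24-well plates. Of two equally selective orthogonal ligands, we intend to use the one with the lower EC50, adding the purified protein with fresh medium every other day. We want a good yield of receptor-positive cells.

Choosing by potency can backfire with engineered cytokine pairs when the cell makes ligand and receptor as one molecule. There, a strong variant can leave Tregs near starvation while a weak one supports them, perhaps because the strong one engages newly made receptor and promotes its breakdown.

Your ligand comes in the medium. The receptor is made alone and meets it at the surface, which is the very condition that a soluble EC50 describes. Under soluble dosing, the weak variant is the poor performer.

So go ahead with the potent ligand, at your usual dose near the top of its response curve, and feed on the schedule you propose.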